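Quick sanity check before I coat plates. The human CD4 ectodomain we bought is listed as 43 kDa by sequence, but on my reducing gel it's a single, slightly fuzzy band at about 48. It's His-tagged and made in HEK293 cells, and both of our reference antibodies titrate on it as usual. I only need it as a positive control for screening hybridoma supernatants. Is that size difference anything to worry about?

No, that's what you'd expect, so go ahead and coat. The human CD4 ectodomain has two N-linked glycosylation sites, and HEK293 glycans typically add 2 to 3 kDa each to the apparent mass. Their heterogeneity also explains the fuzziness. With a single band and both reference antibodies titrating normally, there's no need for further checks.

If you don't already have settled conditions, these are a good start:

- Coat 50 µL per well at 1 to 2 µg/mL in PBS overnight at 4 °C on a high-binding plate, then block for an hour with 1% BSA.
- Add supernatants neat or diluted 1:2, and detect with an Fc-specific anti-IgG secondary for your host species.
- Include a reference antibody and a medium-only well on every plate, so you can compare screening days.

If your immunogen was also His-tagged, run any hits against an unrelated His-tagged protein to weed out tag binders. Freeze the remaining CD4 in single-use aliquots so the control stays consistent throughout the screen.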